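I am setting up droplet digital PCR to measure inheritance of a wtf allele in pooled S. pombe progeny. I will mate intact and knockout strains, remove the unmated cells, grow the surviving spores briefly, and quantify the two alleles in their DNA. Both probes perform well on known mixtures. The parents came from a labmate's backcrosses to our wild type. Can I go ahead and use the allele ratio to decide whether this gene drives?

First sequence the gene's nearest paralogs, antidote-only copies above all, in those two parents. Backcrossing gives gene conversion a chance to turn a paralog into a suppressor. Your droplets would then accurately report a ratio near one to one, even for a real driver.

Amplify from unique flanking DNA, read each whole gene, and look for segments acquired from the driver by comparing against the reference. If you find any, use verified stocks or remove that locus from both strains. A match is only a lead, so measure pools made with and without it.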